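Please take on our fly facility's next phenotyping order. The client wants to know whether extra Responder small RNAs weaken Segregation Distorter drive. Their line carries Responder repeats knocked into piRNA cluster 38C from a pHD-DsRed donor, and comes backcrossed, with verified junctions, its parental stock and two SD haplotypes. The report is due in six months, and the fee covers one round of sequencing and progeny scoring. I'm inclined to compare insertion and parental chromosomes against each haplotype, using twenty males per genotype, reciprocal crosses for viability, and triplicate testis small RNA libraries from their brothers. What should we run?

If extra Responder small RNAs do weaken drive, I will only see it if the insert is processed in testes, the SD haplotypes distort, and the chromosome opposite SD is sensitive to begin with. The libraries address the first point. The parental crosses address the other two. I should also ask whether the line contains only the change that the client wants tested. It does not, because the donor leaves an active 3xP3-DsRed gene inside the cluster.

Nothing supplied predicts the consequence, which was found experimentally. The marker can hide an insert's effect on drive even while sequencing shows extra small RNAs. How widely this happens, and why, remain uncertain because the evidence is slight. More progeny would not expose it, whereas scoring the same insertion after excision would.

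Six months allows time to remove the loxP-flanked marker with Cre first and cross Cre away in the same background. I will verify marker loss and repeat retention by PCR. Then I will spend the single round on parental, marked and unmarked insertion chromosomes against each haplotype, keeping twenty males, reciprocal viability crosses and triplicate libraries, and identifying SD progeny by a linked marker or PCR. The unmarked insertion will decide the answer.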